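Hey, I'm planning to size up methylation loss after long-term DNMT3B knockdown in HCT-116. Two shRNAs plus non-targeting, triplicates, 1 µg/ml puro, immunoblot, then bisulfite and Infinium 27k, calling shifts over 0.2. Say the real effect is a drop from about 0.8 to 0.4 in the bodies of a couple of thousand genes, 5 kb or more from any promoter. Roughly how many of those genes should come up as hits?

A fall from 0.8 to 0.4 is twice the calling threshold, so I'd expect triplicates to detect it comfortably wherever it is measured. If I imagine this experiment coming back empty despite clean selection, a convincing blot and good bisulfite conversion, I have to ask whether any probe was looking at the affected DNA. None of those controls checks that.

The 27k array carries about 27,600 CpGs assigned to roughly 14,500 genes, typically two per gene. They were chosen in proximal promoters, mostly within about 1 to 1.5 kb of a transcription start site. The changes here lie at least 5 kb from any promoter, so they fall outside the territory the array was designed to cover. Sparse sampling alone would still catch a proportion of them, but this sampling systematically excludes them. A gene can be listed on the array while its body goes entirely unmeasured.

Could the promoter probes report the loss indirectly? For that, methylation would have to shift by over 0.2 several kilobases from the real change. Neighbouring CpGs tend to track each other over much shorter distances, and active genes commonly have methylated bodies alongside unmethylated promoters, which have almost nothing to lose. A few misannotated or cross-hybridising probes might land in an affected region, but I can't see them recovering a meaningful share.

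So I'd expect essentially none of the couple of thousand genes to come up, perhaps a stray handful, and the data would wrongly suggest that knockdown barely affects methylation. I'd keep the knockdown design and change the readout to EPIC, which has substantial gene-body coverage, or to whole-genome bisulfite or enzymatic methyl sequencing if the aim is to measure the full extent of the loss. With EPIC, I'd first check the manifest for how many genes have several body probes at least 5 kb from a promoter.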